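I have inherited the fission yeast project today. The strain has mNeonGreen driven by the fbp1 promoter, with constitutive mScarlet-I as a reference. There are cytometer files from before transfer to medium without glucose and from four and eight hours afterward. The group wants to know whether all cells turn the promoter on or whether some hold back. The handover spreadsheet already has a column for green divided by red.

What else could make a cell look as though it held back? In budding yeast, losing glucose drives a subset of cells strongly acidic. Although the usual tables give these proteins similar pKa values, mNeonGreen fades in those cells and mScarlet-I barely changes. A fully induced cell could land among my nonresponders. Scaling to a control median would move everyone equally, and exchanging colors would just create false high responders.

So I need fbp1 driving mScarlet-I, checked against a known inducing condition. I will exclude doublets and dividing cells as far as possible, then take red height over forward-scatter height, letting size stand in for general expression.

I don't know whether fission yeast splits by pH in the same way. To find out, I will starve constitutive versions of both colors. If green splits while red holds, the old ratios cannot answer our question. I also need red to track scatter and give one peak after division. Adding pHluorin2 to the new strain, which lacks mNeonGreen, will let me compare acidic cells with their neighbors directly.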